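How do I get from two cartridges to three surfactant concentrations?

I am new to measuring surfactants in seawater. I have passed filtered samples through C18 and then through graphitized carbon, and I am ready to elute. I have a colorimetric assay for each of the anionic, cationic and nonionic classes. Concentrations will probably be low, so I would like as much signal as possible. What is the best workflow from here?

**Best answer:** Give each eluate its own vial, however tempting it is to pool them for signal. C18 mostly recovers anionics and carbon mostly recovers cationics, with nonionics on both. That split helps you, because anionics suppress the cationic colour, sometimes completely, while cationics make nonionics read high with cobalt thiocyanate.

Dry each eluate and redissolve it in a known volume of water. The split is imperfect, so do all three assays on each, six altogether. For each class, multiply each blank-corrected concentration by its extract volume, add the two amounts, and divide by the seawater volume.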